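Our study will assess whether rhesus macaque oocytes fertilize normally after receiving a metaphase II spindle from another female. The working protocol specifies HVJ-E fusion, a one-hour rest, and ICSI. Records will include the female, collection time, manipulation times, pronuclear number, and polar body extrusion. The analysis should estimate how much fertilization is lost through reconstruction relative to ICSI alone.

Manipulation may activate oocytes, letting meiosis resume during the rest, so this design could mistake a scheduling loss for a reconstruction cost. We will add an arm in which intact recipients are injected first, then immediately undergo spindle exchange with about 2.5 µM cytochalasin B, rapid fusion, and thorough washing.

The endpoint is zygotes with two pronuclei and a second polar body per reconstructed oocyte, or per injected control. Because the evidence is from mice and is inconsistent across laboratories, we will compare all three arms within sessions at matched oocyte age.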